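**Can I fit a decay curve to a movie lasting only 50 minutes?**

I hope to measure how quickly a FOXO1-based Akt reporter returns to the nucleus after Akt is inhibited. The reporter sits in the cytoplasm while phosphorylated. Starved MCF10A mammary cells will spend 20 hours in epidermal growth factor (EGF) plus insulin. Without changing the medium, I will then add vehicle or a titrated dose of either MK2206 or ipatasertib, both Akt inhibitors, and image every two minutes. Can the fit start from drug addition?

**Best answer:** Yes. There is a period to avoid with this reporter, but you will be well past it. When starved MCF10A cells first receive EGF and insulin, about an hour passes before the signal can be ascribed specifically to Akt. Someone filming that initial exit from the nucleus would have to score later.

Your time zero is 20 hours after stimulation, and you are supplying no fresh growth factors. By then the signal in these cells reflects Akt and falls when Akt is inhibited. Adding the drug doesn't restart the waiting period.

Record a few baseline frames, add the compounds, and calculate background-corrected cytoplasmic-to-nuclear ratios. Use the vehicle wells to account for drift. For each cell, report the time taken to fall halfway from its baseline to its final plateau. This describes the reporter's return, including the time needed for drug entry, dephosphorylation and nuclear import.

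The earliest frames carry much of the information about that rate, so fit from the moment the drug goes in.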